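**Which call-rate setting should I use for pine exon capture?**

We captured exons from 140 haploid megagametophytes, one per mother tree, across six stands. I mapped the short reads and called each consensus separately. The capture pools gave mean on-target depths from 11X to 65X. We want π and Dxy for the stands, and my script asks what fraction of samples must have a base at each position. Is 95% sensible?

**Best answer:** That could discard much of your variation, because variable positions fail most often. What survives resembles the reference and can hide the artificially low distances of shallow samples.

Choose samples instead. Plot on-target depth against distance to the reference and to a fixed panel equally related to all stands. Keep samples above where the curves flatten, and compare each pair at all positions called in both, including invariant ones. For stands lacking two deep samples, report π relative to similar-depth samples from one well-sampled stand, over identical targets.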